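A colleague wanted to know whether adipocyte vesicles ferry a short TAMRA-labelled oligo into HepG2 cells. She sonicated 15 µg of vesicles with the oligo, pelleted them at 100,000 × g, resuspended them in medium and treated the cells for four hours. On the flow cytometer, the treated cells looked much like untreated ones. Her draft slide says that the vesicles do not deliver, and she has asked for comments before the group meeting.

The slide blames the vesicles for what may be a handling loss. Re-pelleting just 15 µg can wipe out almost all vesicle-associated fluorescence, and nothing here shows that loaded vesicles reached the cells.

She should repeat the experiment without that spin. After loading 15 µg with 1 nmol of oligo in 20 µL of DMEM, she should give the whole volume to about 100,000 cells in a final 250 µL with vesicle-depleted serum. The essential comparator is oligo alone in the same buffer, likewise at 4 µM, supported by untreated and lipofection wells. After four hours and a cell wash, the fluorescence above that comparator estimates the vesicles' effect. She should list percent positive as well, and vary the vesicle dose if the effect is slight.

Losses may differ between laboratories. She can check hers by capturing material from before and after pelleting on 4 µm aldehyde/sulfate latex beads, with an oligo-only blank, although bead positivity is not proportional to recovery. Until then, the slide should say that delivery is undetermined.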